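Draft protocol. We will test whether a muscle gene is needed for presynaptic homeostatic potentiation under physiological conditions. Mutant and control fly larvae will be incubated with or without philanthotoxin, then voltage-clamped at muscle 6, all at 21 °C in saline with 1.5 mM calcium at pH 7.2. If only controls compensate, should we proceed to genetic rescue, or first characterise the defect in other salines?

Comments. Both genotypes face a single condition, which can mislead when a mutation moves the working range. Mutant bacteria can likewise seem to lose indole's protection against antibiotics when they merely need another dose.

For that to spoil this claim, the assay condition must differ from the one of interest. This happens at 0.3–0.5 mM calcium, where compensation can fail despite working at physiological levels. Your incubation and recording already use the assumed physiological 1.5 mM, so choose the rescue.

1. Run the four groups as drafted.
2. Compare treated and untreated quantal content within each genotype.
3. Restore the gene in muscle and repeat in the same saline.
4. If rescue succeeds, report a requirement at 1.5 mM calcium.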